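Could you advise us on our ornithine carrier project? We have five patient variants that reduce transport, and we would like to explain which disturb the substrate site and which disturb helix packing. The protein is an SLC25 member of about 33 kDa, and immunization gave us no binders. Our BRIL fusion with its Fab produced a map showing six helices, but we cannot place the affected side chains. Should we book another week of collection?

Rebuild the construct so that it binds the published uncoupling protein 1 nanobody, then enlarge that nanobody with NabFab. Your BRIL junctions are probably bending, and extra images are unlikely to recover the side chains you need.

The nanobody recognizes the loop joining helices 4 and 5. Make sure yours is comparable in length, variable among orthologs, safe to mutate and clear of your patient variants. Using a superposition, substitute the donor's full segment of about 20 residues. Splice where the backbones overlap, keeping register and adding no linker. Bring along nearby residues that brace the loop or meet the nanobody.

Next, install the Fab-facing framework residues from TC-Nb4 without changing the nanobody's antigen contacts. Look for one size-exclusion peak containing chimera, nanobody, NabFab and the elbow-binding anti-Fab nanobody.

I know of this working for just one target, so test expression and ornithine transport beside wild type. Collect a pilot set, look for detail in the carrier itself, and compare its conformation with your BRIL map. Interpret variants only in well-resolved native regions.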